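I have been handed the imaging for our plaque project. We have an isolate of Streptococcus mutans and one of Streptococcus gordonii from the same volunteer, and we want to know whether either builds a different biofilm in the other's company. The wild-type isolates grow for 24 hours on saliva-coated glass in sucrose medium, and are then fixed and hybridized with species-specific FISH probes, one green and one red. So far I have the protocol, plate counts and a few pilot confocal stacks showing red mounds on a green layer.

Before I book the microscope, I should ask whether the mounds could come from the way the cells are colored. That can happen when cells carry a fluorescent protein construct as they grow. An mCherry construct can make one clinical S. mutans isolate aggregate and leave another unchanged, although the evidence is only qualitative. Matching growth and biomass would not rule it out. With reporter strains, I would build each isolate in both colors and image each version alone beside its parent before picking a pair.

But these cells grow as wild types, and the probes go on after fixation. The mounds were built before any label was present, so there is no construct to test. The ordinary comparison of single and mixed cultures will answer the question, and I will run it as follows.

1. I will grow each isolate alone and the two mixed 1:1, keeping the total inoculum, medium, surface and timing the same.

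2. I will repeat this in three independent experiments, starting from fresh cultures each time.

3. I will fix, permeabilize and hybridize all samples alike, washing gently. The single-species samples will show whether each probe lights up its own target and ignores the other. A general DNA stain will reveal cells that the probes miss.

4. I will collect stacks at five or more preset positions per sample, so that I am not drawn to the handsomest mounds.

5. I will measure each species' height, volume per area and overlap with its partner. I will also inspect side views, since a projection can make separate layers look intermingled.

6. I will compare each species in the mixture with the same species grown alone, treating the experiment as the replicate.

If the mounds are consistently taller in the mixture, I can report that as an effect of growing together. I will start the overnight cultures today.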